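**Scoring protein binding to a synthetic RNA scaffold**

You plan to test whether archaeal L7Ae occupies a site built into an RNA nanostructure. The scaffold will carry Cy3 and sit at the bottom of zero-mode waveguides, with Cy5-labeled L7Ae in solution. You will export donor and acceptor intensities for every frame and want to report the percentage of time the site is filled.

**Risk.** A quick midpoint FRET cutoff may overstate occupancy. If acceptor intensity wanders upward while the donor stays put, apparent FRET rises and empty frames can be counted as filled. This happens with E. coli S15 on ribosomal RNA in waveguides, so watch for it on your scaffold.

**Action.** Require a donor drop in traces that show the pattern.

1. Mask donor blinks and bleaching.
2. Estimate D0, the donor intensity without FRET, as the median of its upper plateau.
3. Compute M(t) = A(t) × [D(t) − D0]² from acceptor A and donor D.
4. Read bound M where stray signal is weakest. Try one threshold per trace at one eighth to one quarter of that value, provided it exceeds the noise.
5. Confirm that stretches above threshold open and close with opposing steps.

**Is this certain to work?** No. It is workable for S15, with a stable donor and bound FRET near one half, and even there it isn't shown to be more accurate than hand adjustment. Compare it with the midpoint on your own traces, including the most uneven. If the calls match, keep the midpoint. If midpoint events lack a donor drop, use M.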